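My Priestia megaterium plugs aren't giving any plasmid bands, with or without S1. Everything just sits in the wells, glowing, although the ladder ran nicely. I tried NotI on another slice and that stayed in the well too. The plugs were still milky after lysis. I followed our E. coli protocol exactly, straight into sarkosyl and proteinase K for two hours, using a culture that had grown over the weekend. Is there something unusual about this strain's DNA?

Your DNA is probably fine, but the cells haven't lysed. Priestia has a thick Gram-positive wall that sarkosyl and proteinase K won't open, and a weekend culture may also contain many spores. Milky plugs and no migration even after NotI both fit DNA trapped inside cells.

I'd make new plugs this way:

- Inoculate LB from a fresh overnight culture and harvest at an OD600 of about 0.6 to 1. Check under phase contrast that you have rods without bright spores.
- Wash the cells in 10 mM Tris with 1 M NaCl, resuspend to an OD600 of about 5, and mix with an equal volume of 2% low-melting agarose. Cast a threefold dilution too, since overloaded plugs lyse poorly.
- Incubate in 2 mg/mL fresh lysozyme in 10 mM Tris and 50 mM EDTA, pH 8, for two to four hours at 37 °C.
- Transfer to 0.5 M EDTA with 1% sarkosyl and 1 mg/mL proteinase K, and leave overnight at 50 °C.
- Wash at least four times in TE for 30 minutes each, then equilibrate in reaction buffer, because leftover EDTA and proteinase K interfere with both S1 and NotI.

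The plugs should clear noticeably, although storage granules can leave some haze. Before spending time on S1, digest one slice with NotI alongside an E. coli plug that has worked before. If both give fragments, you've fixed the lysis. If neither does, suspect the washes or enzyme. If only Priestia stays in the well, extend the lysozyme step overnight and use fewer cells. Some glow in the wells is normal with undigested or S1-treated plugs, as the chromosome largely stays there.

You could rescue the old plugs by washing them thoroughly in TE and then doing the lysozyme and proteinase K steps, but any spores will stay shut, so I'd put the effort into a fresh culture. Include a lane without S1, since this species often carries several plasmids and the comparison helps you interpret them.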